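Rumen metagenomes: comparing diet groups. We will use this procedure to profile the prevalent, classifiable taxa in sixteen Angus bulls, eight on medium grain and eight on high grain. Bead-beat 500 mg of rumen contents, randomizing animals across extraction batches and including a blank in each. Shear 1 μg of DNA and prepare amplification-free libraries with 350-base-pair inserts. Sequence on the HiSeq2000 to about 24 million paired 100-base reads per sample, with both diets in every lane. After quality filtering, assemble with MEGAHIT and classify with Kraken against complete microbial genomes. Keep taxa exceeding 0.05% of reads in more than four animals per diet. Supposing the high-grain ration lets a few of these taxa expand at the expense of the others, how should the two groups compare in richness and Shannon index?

Richness counts the taxa present, while the Shannon index also reflects how evenly reads are shared among them. Here both apply to a filtered list of prevalent, classifiable organisms.

Could 24 million read pairs be too few, so that diversity tracks sequencing depth? That would require retained taxa to lie near the detection limit. A taxon at 0.05% of all reads contributes roughly 12,000 pairs. Even if only a tenth of the reads classify and the cutoff is applied to that fraction, it still contributes roughly 1,200, with a counting error of about 3%. A further tenfold drop would leave over a hundred pairs. Depth would matter for a census of rare organisms, but the filter already excludes those, and ordinary differences in library size will barely move either measure. Both diets also share every lane, and extraction batches are randomized, so neither step should favour one group.

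The diet effect is then a redistribution of reads. When a few taxa expand, the others take smaller shares, but they remain easily detectable unless they are almost eliminated. Nearly every retained taxon should therefore still be counted in nearly every bull. Any taxon that fails the prevalence filter leaves the shared list for both groups. The Shannon index does respond to this redistribution, because concentrating reads in a few dominant taxa lowers evenness. The size of the drop, and whether it is statistically clear with eight bulls per diet, will depend on how far those taxa expand relative to the variation between animals.

The two groups should have about the same richness, with a lower Shannon index in the high-grain bulls because their communities are less even.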